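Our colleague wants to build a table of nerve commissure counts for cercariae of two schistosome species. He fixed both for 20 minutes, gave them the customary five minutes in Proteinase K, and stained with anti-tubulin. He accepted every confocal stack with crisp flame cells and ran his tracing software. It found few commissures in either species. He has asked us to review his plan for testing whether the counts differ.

In digested cercariae, neural tubulin labeling often disappears while protonephridial cilia stay bright. Five minutes at 2 µg/mL can be enough. His quality check therefore passes animals whose nerves are invisible, and no statistical test can turn those counts into anatomy. Longer digestion would risk further epitope loss.

He should prepare new animals without protease and trace them using the monoclonal against Drosophila synapsin. That means fixing for 2 hours in 4% formaldehyde, rinsing, and permeabilizing for 20 minutes in 1% SDS in PBS. After rinsing and blocking, he should give primary and secondary antibodies a night each at 4 °C, with over 2 hours of washing between them. Any tubulin co-stain must share this enzyme-free preparation.

Stacks should qualify by their neural landmarks, including the cephalic neuropil, head cords and both tail cords. The loss from digestion has not been quantified, so the old counts cannot be corrected. He can check its effect with digested and undigested aliquots of each species, then compare species using only undigested animals.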